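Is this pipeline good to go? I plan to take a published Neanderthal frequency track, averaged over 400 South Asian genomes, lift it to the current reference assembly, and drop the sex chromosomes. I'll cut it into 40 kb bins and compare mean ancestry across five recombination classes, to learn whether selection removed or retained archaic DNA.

**Best answer:** Your classes differ in something that affects the measurement itself. Any ranking can mislead when its score follows an unintended trait. In Arabidopsis, for instance, picking plants that stay tall under fungal attack can favour heavily infected families, probably because height retention and infection both track developmental speed.

For you, the unintended trait is tract length. The lowest recombination class has the longest, most detectable tracts, so it will probably be undercounted least. You could announce retention where there was actually removal.

One track can't support 40 kb conclusions. For Neanderthal ancestry, different callers give only weakly similar maps until you go well past hundreds of kilobases, and good agreement takes several megabases. Some caller and threshold choices turn the fine-scale recombination trend negative. Download several tracks, with posteriors if available, and try more than one threshold. Use Haar wavelets to compare the tracks scale by scale. Then test against recombination only where they match, and require the same sign from every version.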